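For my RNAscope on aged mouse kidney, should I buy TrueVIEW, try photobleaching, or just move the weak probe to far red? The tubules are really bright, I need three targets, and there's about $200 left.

Move the weak probe to far red first, using Opal 690 or whichever equivalent suits your filters, since tubules are much dimmer there. Put your most abundant target in green and the third in orange. If you lack the dye, spend the money on that.

Photobleaching is nearly free, so test it on a spare section: 30 minutes on a white lightbox in fresh 4.5% hydrogen peroxide and 24 mM NaOH in PBS. Do it after AMP3, rinsing well before the first HRP. Before hybridisation it impairs staining, probably by degrading RNA, and after detection it risks the dyes. Compare positive control dots against an unbleached neighbour, and shorten the bleach if counts fall.

Buy TrueVIEW only if diffuse glow still hides dots. It can dim real signal and does little for lipofuscin, which is common in aged kidney. Check an unstained section first: if you see granules glowing in several channels, TrueBlack is the better purchase.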